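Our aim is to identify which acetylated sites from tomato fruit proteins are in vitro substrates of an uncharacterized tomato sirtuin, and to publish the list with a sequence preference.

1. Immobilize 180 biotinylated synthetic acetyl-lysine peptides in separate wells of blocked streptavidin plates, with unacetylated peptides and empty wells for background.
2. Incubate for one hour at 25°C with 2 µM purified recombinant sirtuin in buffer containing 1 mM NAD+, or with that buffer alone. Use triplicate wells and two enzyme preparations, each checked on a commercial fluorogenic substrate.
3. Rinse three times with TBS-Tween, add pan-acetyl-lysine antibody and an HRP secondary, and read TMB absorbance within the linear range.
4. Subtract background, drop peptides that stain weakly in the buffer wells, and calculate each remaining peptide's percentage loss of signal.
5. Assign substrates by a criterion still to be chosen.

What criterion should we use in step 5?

The quantity measured here is loss of antibody binding, so before choosing a cutoff I need to ask what else could make an enzyme well stain less than a buffer well. The antibody will favor some sequences, but each peptide is compared with itself and weak stainers are dropped, so that mostly limits coverage. Peptide leaching should be slight and equal in both conditions, and reading within the linear range deals with saturation.

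What I can't dismiss is that the two conditions differ by the whole protein preparation. At 2 µM, the sirtuin is probably in excess over the immobilized peptide, and sirtuins can bind acetyl-lysine peptides without turning them over. Any enzyme remaining after three mild rinses could cover the epitope. I'd expect weak complexes to wash away, but a dense peptide surface encourages rebinding. A trace of protease could also remove the epitope by cutting between it and the biotin. Both effects would depend on sequence, so either could produce a convincing but false preference.

Do the existing checks catch this? Two preparations would share the same binding behavior and probably the same contaminants. The fluorogenic assay supports their being active, but doesn't explain signal loss on these peptides. The unacetylated wells have no signal to lose. I'm therefore confident that no threshold on the present comparison can establish deacetylation, even though many hits may be real.

Sirtuin catalysis requires NAD+, whereas ordinary proteolysis and much of the binding do not. I would run the panel with enzyme lacking NAD+ alongside the complete reaction, and calculate loss against those wells. I'd call a peptide a substrate when that NAD+-dependent loss passes a 5% false discovery rate and, with each preparation, exceeds three standard deviations of the differences among replicate controls. Because NAD+ could itself alter binding, I would confirm the 42 dalton loss by mass spectrometry on about ten hits spanning the range of effects and sequences. The preference can then be calculated against all the peptides that passed the staining filter.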